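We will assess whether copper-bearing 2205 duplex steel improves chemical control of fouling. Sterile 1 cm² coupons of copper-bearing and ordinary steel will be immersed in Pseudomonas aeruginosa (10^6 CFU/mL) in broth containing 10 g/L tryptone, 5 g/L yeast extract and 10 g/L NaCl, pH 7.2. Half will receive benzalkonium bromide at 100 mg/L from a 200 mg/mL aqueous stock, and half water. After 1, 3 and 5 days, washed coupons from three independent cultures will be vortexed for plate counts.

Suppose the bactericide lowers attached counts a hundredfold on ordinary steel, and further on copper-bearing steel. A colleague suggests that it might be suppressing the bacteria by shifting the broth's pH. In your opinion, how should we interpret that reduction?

Your colleague's explanation needs the additive to supply a good deal of acid or base. Benzalkonium bromide at 100 mg/L is only about 0.3 mM, its quaternary ammonium group has no proton to donate, and bromide is effectively nonbasic. The stock is diluted 2,000-fold into 15 g/L of tryptone and yeast extract, which provide roughly millimolar buffering or more. Suppressing P. aeruginosa this strongly would take a pH below roughly 5 or above 9, whereas the addition should move it by hundredths of a unit at most. The broth will become more alkaline as the bacteria consume amino acids, so any later pH difference between groups would mainly be a consequence of their different growth.

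The counting method also deserves a thought. Plate counts were developed for suspensions and rely on cells being dispersed and free of inhibitor, while yours sit in a matrix that can retain surfactant. Vortexing will leave some behind, but it would have to recover treated cells a hundred times less efficiently to explain your result, which is unlikely on matching coupons. Washing and dilution should also bring residual bactericide well below inhibitory levels for this tolerant species. Lecithin and polysorbate in the recovery fluid are a simple safeguard.

I would interpret the reduction as real antibacterial and antifouling action of benzalkonium, through membrane damage, reduced growth and possibly reduced attachment, with no meaningful contribution from pH. The lower counts on copper-bearing steel mean that the combination controls fouling better. To see whether copper enhances the bactericide or simply adds its own effect, compare each steel's log reduction against its own water control.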